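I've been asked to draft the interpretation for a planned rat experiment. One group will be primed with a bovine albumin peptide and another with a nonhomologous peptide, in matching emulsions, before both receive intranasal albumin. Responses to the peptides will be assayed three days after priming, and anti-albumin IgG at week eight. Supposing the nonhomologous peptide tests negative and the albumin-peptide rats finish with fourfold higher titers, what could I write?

The comparator would be certified as inactive at one time and relied upon at a much later one, with further treatment in between. An early check can't see effects that develop slowly or need a second stimulus. If one does develop, it is silently folded into the final difference.

Here the certificate is the day-three assay, and the whole albumin course comes after it. In mice, a peptide without homology can appear immunologically silent at that stage, yet go on to elicit strong IgG against itself and lower the anti-protein titer around threefold. It may draw resources away from the protein response, but that is conjecture. The evidence is slim, and in rats I can only suspect it. Even so, most of a fourfold "enhancement" could be a loss in the controls.

I could write that the groups differ, and no more. To say which peptide was responsible, we need rats primed with the adjuvant emulsion alone, run at the same time and given the same albumin course. I'll request them now, along with a week-eight assay for responses to the control peptide. On log10 titers with Tukey intervals, test rats level with the adjuvant group and controls below it would mean suppression by the control. I'll use the word "enhanced" only if the test rats exceed both groups.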